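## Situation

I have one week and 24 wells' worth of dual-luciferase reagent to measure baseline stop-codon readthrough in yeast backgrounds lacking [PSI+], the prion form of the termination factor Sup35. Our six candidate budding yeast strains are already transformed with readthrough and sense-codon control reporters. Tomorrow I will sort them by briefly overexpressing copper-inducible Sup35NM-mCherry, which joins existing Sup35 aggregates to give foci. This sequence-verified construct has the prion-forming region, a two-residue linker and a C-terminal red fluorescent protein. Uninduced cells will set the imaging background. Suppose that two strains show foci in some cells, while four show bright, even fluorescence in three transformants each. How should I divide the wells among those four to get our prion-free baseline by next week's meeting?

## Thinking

Four strains, two reporters and three transformants would use exactly 24 wells. That allocation gives a prion-free baseline only if even fluorescence means that Sup35 aggregates are absent, so the question is what else could look the same.

Failed induction is excluded by the brightness, and an odd clone is unlikely across three transformants. Sequencing excludes a faulty reading frame, but does not establish which protein accumulates. Sup35NM is disordered, and fluorescent proteins are known to survive proteolysis of their fusion partners. Cleavage near the junction could release mCherry, giving bright, even fluorescence in every transformant of a [PSI+] strain. The very short linker might also hinder incorporation into aggregates. Uninduced cells would reveal neither problem.

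The two strains with foci offer some reassurance, but their prion status is unknown. Overexpressed NM can form new aggregates, particularly in [PIN+] cells, and foci in only some cells would also fit a probe that detects existing prions poorly. Neither outcome validates a negative in another background.

Could the luciferase results expose a mistake? A strong prion variant might stand out, but a weak one could pass for an ordinary background difference in termination, which is the very quantity being measured. Agreement among all four would also fit a shared prion. Misclassification is therefore a real risk, although far from certain, and nothing planned would reliably detect it.

The deciding test should bypass the fusion and consume no luciferase reagent. Spinning lysates and immunoblotting the supernatant and pellet for native Sup35, alongside known [PSI+] and [psi−] strains, takes about two days. Cultures should be uninduced, and both these and the assay cultures should come from stocks never subjected to the overexpression.

The wells should be held until that blot is read. Each strain with predominantly soluble Sup35 matching the negative control then receives six wells, three independent cultures for each reporter. Wells freed by any failing strain become extra replicates for the rest, and readthrough is reported separately for each confirmed background.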